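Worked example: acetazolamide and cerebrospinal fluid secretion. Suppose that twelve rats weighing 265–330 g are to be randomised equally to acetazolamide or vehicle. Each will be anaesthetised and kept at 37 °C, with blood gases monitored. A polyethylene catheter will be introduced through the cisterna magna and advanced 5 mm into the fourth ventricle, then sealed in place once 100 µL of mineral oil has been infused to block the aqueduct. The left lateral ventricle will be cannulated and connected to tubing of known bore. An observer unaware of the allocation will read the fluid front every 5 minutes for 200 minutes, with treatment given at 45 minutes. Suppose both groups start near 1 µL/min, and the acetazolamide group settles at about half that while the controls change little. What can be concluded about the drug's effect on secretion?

Your groups share the surgery, anaesthesia and tubing, so the useful question is what might fail to cancel between them. An error in the bore scales every reading equally and drops out of the ratio, while the steady controls argue against general deterioration of the preparation.

A leak past the oil, or absorption from the ventricles, would not cancel so neatly, because it subtracts volume. A constant loss of 0.2 µL/min, for example, would make a true fall from 1.2 to 0.7 look like a halving, when it was really 42%. That changes the size modestly. To create the whole effect, a new loss of about 0.5 µL/min would have to appear only in treated rats, which is unlikely with an oil block and the same low outlet pressure.

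Acetazolamide also causes diuresis, acidosis and carbon dioxide retention, and it dilates cerebral vessels, none of which the vehicle reproduces. Could a change in intracranial volume imitate reduced secretion? A deficit of 0.5 µL/min sustained for two hours is 60 µL, which is large relative to a rat's ventricles. A volume shift would be transient, and vasodilation would initially push fluid out. Systemic changes may contribute to a real fall in secretion, and your blood gases will help you judge that, but they would still be effects of the drug.

You can conclude that acetazolamide reduces CSF secretion by about half under these conditions, from roughly 1 to 0.5 µL/min, consistent with carbonic anhydrase inhibition. Report the baseline-adjusted difference from vehicle with its confidence interval. The figure describes net production upstream of the block, in the lateral and third ventricles, and does not by itself show how much of the action is directly on the choroid plexus.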